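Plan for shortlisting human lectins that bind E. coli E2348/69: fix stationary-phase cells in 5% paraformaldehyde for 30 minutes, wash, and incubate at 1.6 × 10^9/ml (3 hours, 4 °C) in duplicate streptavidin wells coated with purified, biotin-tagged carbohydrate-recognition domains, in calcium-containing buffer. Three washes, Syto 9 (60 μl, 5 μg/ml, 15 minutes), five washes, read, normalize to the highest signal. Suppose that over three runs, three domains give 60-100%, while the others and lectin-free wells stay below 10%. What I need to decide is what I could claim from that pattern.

Your signal starts with the glycans that stationary-phase cells display. Paraformaldehyde reacts mainly with amino groups, so it leaves most surface sugar structures, including the O antigen, intact and keeps DNA inside the cells. Washing removes fixative and shed material that might compete for the lectins. In the wells, cells are plentiful and calcium supports the C-type domains. Some bacteria will simply settle over three hours, but the low lectin-free wells show that washing removes them. The many low domains also argue against general sticking to a protein-coated surface.

Next comes the dye, which could end up on plastic or protein as well as in bacteria. To create your pattern, that background would have to be more than six times the control signal, in the same three domains, in every run. Syto 9 fluoresces weakly until it binds nucleic acid, five washes remove free dye, and a layer of purified domain offers very little to stain. Any dye lost from cells during washing should be lost similarly across wells, since the cells are the same. Staining is therefore an unlikely explanation for the gap.

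What can get left behind is weakly attached bacteria, which face eight washes in all. That favours strong multivalent binding, so a low signal could reflect a weak interaction, a buried ligand or a poorly active domain. This limits what the negatives mean without undermining the positives. Normalising always makes something 100%, but it cannot create a repeatable separation from the blanks.

You can claim that these three immobilised domains reproducibly bind fixed, stationary-phase E2348/69, and shortlist them, while the others showed little or no binding under these conditions. The percentages describe relative cell capture rather than affinity. Competition with suitable sugars, or EDTA for C-type domains, and a test on live cells would be the next steps towards claiming glycan-dependent recognition of living bacteria.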